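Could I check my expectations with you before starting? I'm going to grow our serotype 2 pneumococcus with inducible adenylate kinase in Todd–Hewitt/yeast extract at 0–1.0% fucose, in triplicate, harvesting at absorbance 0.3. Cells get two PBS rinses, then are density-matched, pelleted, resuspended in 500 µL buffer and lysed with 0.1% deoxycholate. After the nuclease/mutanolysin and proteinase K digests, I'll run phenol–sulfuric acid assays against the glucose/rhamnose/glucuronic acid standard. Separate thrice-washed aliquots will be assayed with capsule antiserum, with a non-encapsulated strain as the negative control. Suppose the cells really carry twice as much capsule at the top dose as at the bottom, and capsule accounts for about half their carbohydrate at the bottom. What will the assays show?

My first thought is that fucose itself reacts with phenol–sulfuric acid, and 1% is 10 mg/mL. However, two rinses and a further pelleting give three dilutions of roughly 50- to 100-fold each, leaving around 0.1 µg/mL or less. It would take several µg/mL to matter against cellular carbohydrate that is probably in the tens of µg/mL. The small cell volume limits internal carry-over, and free fucose should not react with capsule antiserum. Fucose might also affect capsule synthesis independently of adenylate kinase, but that would change the explanation for the doubling, not its measurement.

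Next I consider what each assay sees. The digests do not remove sugars from the tube, so the chemical assay counts teichoic acid sugars and nucleic acid ribose along with capsule. If those stay constant, one part capsule plus one part background becomes two plus one.

I therefore expect phenol–sulfuric readings to rise about 1.5-fold from bottom to top dose, with the exact ratio depending on the sugars' colour yields. The antiserum assay should show a clear increase, approaching twofold if it is calibrated and unsaturated. The non-encapsulated strain should be near background with antiserum but still give a substantial carbohydrate reading, and subtracting that should bring the chemical ratio close to two.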